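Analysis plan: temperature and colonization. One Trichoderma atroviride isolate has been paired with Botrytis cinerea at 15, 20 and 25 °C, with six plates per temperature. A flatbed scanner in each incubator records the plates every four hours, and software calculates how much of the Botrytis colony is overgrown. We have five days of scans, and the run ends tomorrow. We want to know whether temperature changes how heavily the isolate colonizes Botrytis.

The primary outcome will be Trichoderma DNA copies per Botrytis colony. Scanned coverage will be secondary, because Trichoderma can thicken or advance along the agar beneath its host without covering more visible area. Frequent scanning does not recover that growth.

After the last scan, we will collect all mycelium inside each Botrytis outline, from the overgrowth down to the layer against the agar. Each harvest will be weighed, frozen and homogenized separately, and DNA will be extracted from a weighed portion.

Absolute qPCR with Trichoderma-specific primers will include tenfold standards, fitted as Cq = a + b × log10(copies). Copies per colony will equal 10^((Cq − a)/b) × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass). We will require no signal from Botrytis alone, about 90–110% efficiency and agreement between dilution-corrected extracts.

We will compare log10 totals among temperatures, using plates as replicates, and repeat the run with incubators reassigned. Sporulation will be recorded, since spores add DNA. Conclusions will concern colonization only, as DNA cannot establish killing.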